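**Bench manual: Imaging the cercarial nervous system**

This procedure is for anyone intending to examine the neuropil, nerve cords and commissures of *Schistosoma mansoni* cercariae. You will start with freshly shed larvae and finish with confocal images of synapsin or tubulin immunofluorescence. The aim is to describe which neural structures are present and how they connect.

1. **Drop the entire Proteinase K treatment, including its SDS buffer and post-fix.** This matters most. Treated cercariae stain poorly for synapsin and frequently lose tubulin signal from nerves, while labeled protonephridia make the stain look successful. We suspect epitope digestion, though which component does the harm is unsettled.
2. **Choose the fixation by target.** For neural tubulin, fix for the normal 20–25 minutes and stain without digestion. For synapsin, use 4% formaldehyde (final) in artificial pond water for 2 hours and continue below.
3. **Soak for 20 minutes in PBS with 1% SDS.** This permeabilizes without enzyme. The long fix and detergent work together, although their individual contributions are unclear.
4. **Rinse, block and add the monoclonal raised against *Drosophila* synapsin.** Rinsing removes SDS, and blocking limits background.
5. **Amplify with tyramide.** Incubate in 1:100 peroxidase-conjugated secondary for 2 hours at room temperature, wash for 2 hours and develop in 1:50 fluorescein tyramide. Nerves stand out from background better than with Alexa Fluor secondaries.
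6. **Apply step 1 to co-stains too.** Whenever either neural label is needed, leave the whole sample undigested.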